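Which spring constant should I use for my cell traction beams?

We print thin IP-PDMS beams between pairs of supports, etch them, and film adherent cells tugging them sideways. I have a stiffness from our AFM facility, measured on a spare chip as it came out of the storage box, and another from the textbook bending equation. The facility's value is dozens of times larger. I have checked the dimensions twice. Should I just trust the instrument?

Neither number is likely to describe what your cells feel. The stored chip was dry, and beams of this kind can lose about five sixths of their stiffness just by going into liquid. Using the facility's value would then inflate every force sixfold.

The equation misses in the opposite direction. Expect k = 192EI/L³ to be as much as eightfold below the immersed stiffness, and finite elements without prestress to be around threefold below it. Together with immersion, that could explain your gap. Shrinkage may leave the beams taut, with liquid relaxing them partly, although that explanation is untested.

Book another session and do this:

1. Use beams printed close to the substrate edge. Stand the substrate at 90° so the probe pushes across the thin width, as the cells do.
2. Fit a calibrated tipless cantilever whose stiffness, k_c, is within a factor of three of the expected wet value. A sixth of the facility's number is a sensible guess.
3. With everything submerged, collect slow curves on rigid substrate and at the beam's centre.
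4. Divide the first slope by the second to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt.
5. Recheck in warm medium for as long as your assay lasts. Warming and a couple of days' soaking should add little change.
6. Push as far as the cells do. If the response curves, read forces directly from it. Never multiply by a large-deflection factor for untensioned beams, which exaggerates stiffening when tension dominates.
7. Otherwise, use F = kδ with live midspan deflections, allowing for greater stiffness near the supports. Keep only beams that carry one cell and recoil after it leaves.

Until then, divide the dry value by six and call the forces provisional, since that factor may not transfer between designs.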